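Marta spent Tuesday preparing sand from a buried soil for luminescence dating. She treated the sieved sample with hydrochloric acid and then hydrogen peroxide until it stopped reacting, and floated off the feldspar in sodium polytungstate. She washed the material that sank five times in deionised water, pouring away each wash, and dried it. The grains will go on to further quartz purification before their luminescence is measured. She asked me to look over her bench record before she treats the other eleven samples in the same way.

Marta's washing is appropriate, and she should carry on.

Repeated rinsing after a sodium-based heavy liquid is a problem when the dense material is destined for an organic carbon or nitrogen budget. The liquid loads the soil with sodium, and as the salt is diluted, particles probably disperse and organic matter dissolves and leaves with the water. For that purpose, one dries the pellet unwashed and counts the salt in its mass.

Marta, however, is measuring a signal stored inside quartz crystals. She deliberately oxidised the organic matter with peroxide before the separation, and no carbon figure will come from these samples. Sand grains settle quickly and water does not remove their signal. Leftover polytungstate would only crust the grains and carry over into the next treatment.

For the remaining samples, she should rinse until the salt is gone, let the sand settle before each pour, and dry it gently, working under the usual safelights throughout. I see no reason to change the procedure or to repeat Tuesday's sample.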